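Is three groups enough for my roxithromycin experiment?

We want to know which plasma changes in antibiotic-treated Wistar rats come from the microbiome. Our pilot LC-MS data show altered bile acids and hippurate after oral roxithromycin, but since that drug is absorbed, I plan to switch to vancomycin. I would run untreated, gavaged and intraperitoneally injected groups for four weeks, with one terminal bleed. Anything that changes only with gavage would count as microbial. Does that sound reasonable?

Change that last rule first, because it assumes injection leaves the gut alone. Poor absorption describes movement out of the intestine, and mainly renal clearance still allows a little drug to move into it. Expect weeks of intraperitoneal vancomycin to lower secondary bile acids and hippurate, usually less than gavage does. Your rule would label both as systemic. Injected roxithromycin is no better, as it is known to enter the gut.

Design the experiment to test the injected group.

1. Add a gavage vehicle group and an injection vehicle group. Bleed on days 7, 14 and 28, at the same hour after the same fast. Choose group sizes from your pilot variance, since cholic acid can vary a thousandfold among controls.
2. Collect feces from both routes for drug concentration and community profiling. Metabolites can move even when composition looks stable.
3. Express each result as log10(value / median of same-day untreated rats). Fit fixed effects for treatment and day and a random effect for rat, then contrast each drug group with its vehicle.
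4. Apply Ward clustering to the contrast t-values of responding metabolites. With only two drug groups, also plot one set of t-values against the other. If injection tracks gavage and several secondary bile acids drop at repeated bleeds, do not subtract it or discard shared hits. This decision matters most.
5. Measure kidney injury markers, because vancomycin can be nephrotoxic.

Hippurate tends to drop whatever the route, and making it requires host glycine conjugation, so it cannot settle the question. Increased taurine-conjugated primary bile acids are a more selective sign of gut exposure, though a flat result doesn't clear your injected group.

The evidence here is thin and limited to male rats, and biliary delivery is a hypothesis, which is why your fecal measurements matter. Subcutaneous dosing isn't an established fix and would need the same checks.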